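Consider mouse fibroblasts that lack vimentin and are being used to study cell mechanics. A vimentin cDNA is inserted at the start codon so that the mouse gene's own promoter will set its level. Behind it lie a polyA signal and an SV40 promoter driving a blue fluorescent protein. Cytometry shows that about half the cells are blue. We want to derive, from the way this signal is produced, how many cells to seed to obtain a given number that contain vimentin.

Let i be the fraction of cells with correct integration, and let e be the fraction that is blue only from unintegrated or misplaced donor. The reporter has its own promoter, so the blue fraction is approximately b = i + e.

Vimentin also requires the native promoter to work at the edited locus. If it does so in a fraction q of correctly targeted cells, the protein-positive fraction is p = iq.

Because q does not appear in b, counting blue cells silently assumes that q is one. Yet with a second promoter just downstream, q can be near zero. That promoter may suppress the native one, and a polyA signal need not prevent this. The evidence comes from one human locus and the mechanism is unproven. Such donors work at some other loci, so p must be measured.

1. Stain edited, unedited, donor-only and wild-type cells for vimentin. The null background matters because residual protein would hide failure.
2. Obtain p by subtracting the unedited positive fraction from the edited one, and compare staining intensity with wild type.
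3. Calculate R = p/b, which equals iq/(i + e). Trust the colour only if R is near one.
4. If R is low, estimate i by junction ddPCR with one primer outside the homology arm. Frequent integration implies a small q, which sorting cannot repair.
5. In that case, rebuild as cDNA without its stop codon, P2A, reporter, WPRE and polyA, between arms of about 850 bp. Include no internal promoter, and keep any AAV genome below about 4.7 kb. Both proteins now come from one transcript, so b also becomes approximately iq wherever the gene is active. Confirm this by staining again.
6. Seed N/p cells to obtain N expressing cells, and test function in both bulk and blue cells.

As p approaches zero, N/p grows without limit, which is why a silent donor has to be replaced.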